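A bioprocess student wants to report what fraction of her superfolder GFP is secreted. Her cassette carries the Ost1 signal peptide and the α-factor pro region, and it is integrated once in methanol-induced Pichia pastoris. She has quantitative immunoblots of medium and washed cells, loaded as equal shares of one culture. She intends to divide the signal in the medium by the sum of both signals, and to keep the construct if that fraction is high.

Every GFP molecule made is in the medium (M), remains in cells (C) or has been destroyed (D). The true secreted fraction is therefore M/(M + C + D). Her ratio, M/(M + C), approximates it whenever D is small.

D can become important when GFP is routed to the vacuole. In wild-type Saccharomyces cerevisiae, Vps10 diverts a fraction v of the secretable product S, giving M = S(1 − v). Disabling that route at constant synthesis raises M by a factor F, so v = 1 − 1/F. There, adding the pro region to Ost1 raises v and lowers yield. Its main benefit, rescuing posttranslational entry into the endoplasmic reticulum, is redundant behind cotranslational Ost1.

Her cells are Pichia, in which vacuolar GFP is negligible and the hybrid secretes efficiently. With v near zero, no vacuolar correction is needed. She should calculate M/(M + C) as intended and keep the construct if it is high.

Reports from different groups are mixed, so she should confirm dark vacuoles and a correctly sized band. A different protein would require comparing yield and processing among Ost1 alone, the hybrid and the complete α-factor leader.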